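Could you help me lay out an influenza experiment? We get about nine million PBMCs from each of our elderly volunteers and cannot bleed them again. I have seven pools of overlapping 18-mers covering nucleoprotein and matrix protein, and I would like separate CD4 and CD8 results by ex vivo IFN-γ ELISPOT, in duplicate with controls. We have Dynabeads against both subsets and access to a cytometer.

Use only the anti-CD8 beads, and plate what sticks. Those cells need no added presenting cells and roughly match CD4-depleted PBMCs. You will get 18 wells per subset, where depleting two halves would give nine.

1. Suspend the cells in 1.5 ml of PBS with 2% serum. Add five to ten washed beads per expected CD8 cell and rock at 4°C for 20 minutes.
2. Collect the unbound cells on the magnet, clear them again, and pellet them for CD4 testing. Wash the bound cells twice.
3. Bring each fraction to 1.8 ml in medium and dispense 100 µl per well.
4. Give CD8 wells 3.3 µg/ml per peptide and CD4 wells 0.33 µg/ml. Include matched DMSO and positive controls.
5. Develop after 24 hours, reporting spots per 500,000 starting PBMCs.

CD8 responses can vanish at the lower dose. For CD4 cells, either bead capture or the higher dose may cost two-thirds of the signal.

The evidence is limited, especially for weak responses. Beforehand, verify depletion above 95%, titrate both fractions, and compare bound cells with CD4-depleted PBMCs in known responders.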